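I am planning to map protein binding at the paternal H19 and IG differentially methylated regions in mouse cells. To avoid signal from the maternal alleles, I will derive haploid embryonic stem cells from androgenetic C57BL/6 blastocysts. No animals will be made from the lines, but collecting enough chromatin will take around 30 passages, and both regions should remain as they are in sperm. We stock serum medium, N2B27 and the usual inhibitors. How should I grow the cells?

Your maps depend on paternal methylation surviving expansion. Standard 2i erases it, and it gradually fades even when a Src inhibitor replaces the MEK inhibitor (a2i) if the cells stay in serum. Outgrowths started without serum fail to passage, however, so use serum briefly.

1. From plating onward, use fibroblast feeders, 1.5 µM CGP77675, 3 µM CHIR99021, 1,000 U/mL LIF and penicillin/streptomycin.
2. Plate zona-free blastocysts in DMEM with 15% fetal bovine serum, nonessential amino acids, nucleosides, glutamine and β-mercaptoethanol.
3. After one or two passages, move permanently to serum-free DMEM/F12 and Neurobasal (1:1) with N2, B27 and 2 mM GlutaMAX, keeping the inhibitors and LIF.
4. Sort regularly for haploid cells, and remove feeders at harvest, since they carry both parental alleles.

Bisulfite sequence both regions early and again in the batches you harvest. Global methylation cannot tell you their state. This schedule rests on a few lines developed for making mice, so confirm it in yours, and do not assume that it holds in long-term feeder-free culture.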